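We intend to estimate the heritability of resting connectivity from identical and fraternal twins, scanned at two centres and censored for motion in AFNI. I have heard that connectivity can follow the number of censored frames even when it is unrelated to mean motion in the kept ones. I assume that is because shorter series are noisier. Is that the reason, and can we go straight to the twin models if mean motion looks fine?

That dependence does occur with CONN, at some sites, and AFNI may or may not match it. Noisier or biased estimates are a plausible reason, but a few atypical people could also produce it in small samples. Mean motion omits censored frames, so correlate denoised connections with censored count and proportion kept as well. Compare all three with family-preserving permutations, per centre and pooled. Remove corrupted scans, failed normalisations and proportions below the overall Q1 − 3 × IQR. Recheck all three, and hold the twin models until that is done.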